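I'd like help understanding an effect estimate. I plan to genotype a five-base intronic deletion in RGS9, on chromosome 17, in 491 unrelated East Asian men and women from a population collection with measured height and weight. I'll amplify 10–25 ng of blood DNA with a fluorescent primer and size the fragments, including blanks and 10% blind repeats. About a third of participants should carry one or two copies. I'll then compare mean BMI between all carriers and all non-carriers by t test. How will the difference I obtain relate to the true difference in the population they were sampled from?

A difference between two sample means is an unbiased estimate of the population difference, provided that people are sampled without regard to the result and put in the right groups. Your participants are unrelated and come from a population collection, and their BMI is measured. A five-base deletion is easily resolved by fragment sizing, so misclassification should be too rare to matter, and the blanks and repeats will check that. You are also making one planned comparison, so there is no inflation from picking the best of many results.

Pooling men and women deserves a moment's thought, since their mean BMI may differ. To bias the comparison, though, sex would also have to be associated with carrying the deletion. Chromosome 17 is an autosome, so sons and daughters inherit it equally often. With about 164 carriers and 327 non-carriers, the proportion of men will differ between groups by roughly five percentage points through chance. Even if the sexes differ by 1 to 2 kg/m², that moves your estimate by only about 0.05 to 0.1 kg/m². The shift is equally likely in either direction and is already part of the sampling error that the t test allows for.

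For the size of that error, assume a BMI standard deviation of roughly 3.5 kg/m². The standard error of the difference is then 3.5 × √(1/164 + 1/327), or about 0.33 kg/m². The quantity being estimated is the average difference between carriers and non-carriers, with one-copy and two-copy carriers represented in their natural proportions.

Your difference should therefore be centred on the true population difference, with no systematic tendency to be too large or too small, and should fall within roughly 0.7 kg/m² of it about 95% of the time.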